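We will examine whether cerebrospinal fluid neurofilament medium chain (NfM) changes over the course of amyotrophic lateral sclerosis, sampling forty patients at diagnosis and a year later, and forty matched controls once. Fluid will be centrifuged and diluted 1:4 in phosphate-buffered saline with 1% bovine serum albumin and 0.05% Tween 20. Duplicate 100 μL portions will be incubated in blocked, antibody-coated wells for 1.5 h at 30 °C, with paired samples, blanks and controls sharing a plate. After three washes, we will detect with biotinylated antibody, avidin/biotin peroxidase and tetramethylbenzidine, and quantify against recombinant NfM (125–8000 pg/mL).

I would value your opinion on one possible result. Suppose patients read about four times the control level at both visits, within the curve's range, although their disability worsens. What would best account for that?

It helps to follow an NfM molecule from its release. It leaves a damaged axon, whole or in fragments, enters the cerebrospinal fluid and is carried away as that fluid turns over several times a day. Even if its escape from tissue takes weeks, the molecules sampled at the second visit will mostly reflect recent injury. Their concentration therefore tracks the rate of release relative to clearance, whereas disability reflects all the neurons lost so far.

Once in the well, could the molecule be masked, or its signal supplemented, by the patient's albumin or immunoglobulin G? Cerebrospinal fluid contains roughly 0.2–0.4 mg/mL albumin and several times less immunoglobulin. After dilution, that is about 0.1 mg/mL or less, against roughly 7.5 mg/mL bovine albumin from your buffer. Even a doubling from barrier leakage would barely change its surroundings. Antibodies that bridge the assay reagents might affect an occasional sample, but they are very unlikely to produce a fourfold difference across forty patients at both visits.

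I also considered whether an assay ceiling could flatten a real rise. Your readings lie within the curve, and unbound NfM is washed away before the detection antibody arrives, which prevents the usual high-dose hook effect. During the 90-minute capture, carrier protein and Tween limit losses to plastic, and both members of each pair experience the same conditions on the same plate.

The best explanation is sustained axonal degeneration at a broadly steady rate, with release and clearance balanced at about four times the control level. Disability worsens because the damage accumulates while the marker is continually removed. You could report that NfM is already elevated at diagnosis and remains stable on average over the following year in patients sampled twice, behaving as a marker of ongoing disease activity.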